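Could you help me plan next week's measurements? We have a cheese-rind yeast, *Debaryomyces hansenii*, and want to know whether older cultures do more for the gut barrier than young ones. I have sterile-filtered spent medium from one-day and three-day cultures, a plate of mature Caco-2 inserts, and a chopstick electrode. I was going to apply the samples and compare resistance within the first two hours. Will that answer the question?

Your plan will work for what the cultures release. I would switch to Lucifer Yellow flux if you were adding living yeast, because they can elevate resistance for about six hours even while junctions loosen. Filtration has removed them, so keep your electrode.

1. Bring both samples and uninoculated medium to the same pH and temperature.
2. Apply each to replicate inserts with acceptable baseline resistance.
3. Measure straight away and about 90 minutes later.
4. Compare blank-corrected changes with the medium control. A repeatably greater gain from the three-day sample favors the older culture.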